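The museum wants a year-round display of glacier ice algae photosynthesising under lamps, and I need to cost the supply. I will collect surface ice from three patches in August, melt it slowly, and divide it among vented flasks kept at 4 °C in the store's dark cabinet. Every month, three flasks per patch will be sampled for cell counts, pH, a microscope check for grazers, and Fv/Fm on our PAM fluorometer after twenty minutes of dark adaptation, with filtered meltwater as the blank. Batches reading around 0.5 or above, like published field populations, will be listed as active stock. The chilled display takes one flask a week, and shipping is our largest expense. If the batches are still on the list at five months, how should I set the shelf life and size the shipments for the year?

Five months on the list would tell me that whatever still fluoresces has intact photosystem II centres. Fv/Fm is a ratio, so dead cells that have lost their chlorophyll barely affect it, and a shrinking band of survivors could hold it at 0.5. My counts should expose heavy losses, although dead cells with dark pigment may linger. Grazers are already covered, as is takeover by other algae while I am at the microscope. Venting and pH checks make unnoticed souring unlikely, and the blank handles dissolved fluorescence.

What worries me more is that these algae survive dark winters, and may do so by preserving their photosystems while running down carbon fixation enzymes and reserves. A brief saturating flash asks nothing of that downstream machinery. A flask could therefore match August field values, yet fix little carbon under the lamps, or bleach because it cannot use the light it absorbs. The cells might equally recover within a day or two. I cannot tell which, because every check I have planned is on dark stock, and the display gives them only a week to perform.

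Getting this wrong would be expensive. With collection in August alone, the last flask will be nearly twelve months old, and splitting the delivery would only move the ageing to another cabinet.

I will set shelf life by performance under the lamps. On arrival and then monthly, one already sampled flask per patch will spend a week in display conditions, with net oxygen production per volume measured on days one and seven. Shelf life will be the oldest age at which both readings are positive and at least half their arrival values, my working threshold. Each shipment will cover that many weeks, plus monitoring flasks, so a confirmed five months means about 22 display flasks. Until older stock passes, I will budget for three shipments and mark the later two as dependent on finding an off-season source.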